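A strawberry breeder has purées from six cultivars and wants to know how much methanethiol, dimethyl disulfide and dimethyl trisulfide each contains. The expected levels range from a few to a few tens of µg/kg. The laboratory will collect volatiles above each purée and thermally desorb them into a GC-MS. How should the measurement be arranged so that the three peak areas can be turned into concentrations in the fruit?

A peak reflects how much compound enters the headspace, is captured and survives to the detector. Survival matters because methanethiol oxidizes readily, and its products include the other two analytes. Conversion therefore shrinks one peak while enlarging others.

It follows that coating affinity alone cannot predict recovery. Steel-cored probes can miss methanethiol even with carbon in the coating, and may overstate polysulfides, although steel's role is unproven. Capture also requires surface area and capacity, and blending phases on one probe costs PDMS volume. These considerations lead to a thin-film SPME device for area, plus one glass-jacketed PDMS stir bar for capacity.

1. Residues add signal, so condition both under nitrogen at 230 °C for an hour, or three hours between uses.
2. Exposure must be reproducible, so fix both at one headspace depth in a sealed 20 mL vial holding 3 g of purée and internal standard.
3. Uptake is slow, so allow 150 minutes at 40 °C. Omit stirring as an untested precaution against oxidation. For an unfamiliar matrix, explore 60 to 180 minutes until signals plateau or precision declines.
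4. Amounts are tiny, so desorb both together, splitless at 50 mL/min. Hold 30 °C for 1.5 minutes, then climb at 100 °C/min to 240 °C for five minutes.
5. The vapor needs refocusing, so trap on Tenax TA at −10 °C. Release at 240 °C for five minutes, splitless, onto a 60 m wax column. These settings are serviceable but unoptimized.
6. Responses differ greatly, so calibrate each compound in purée. With slope S and standard deviation σ of the lowest standard's response, detection and quantitation limits are 3σ/S and 10σ/S. Confirm anything under 5 µg/kg by spiking.

Laboratories have had mixed outcomes, so test the reasoning with methanethiol alone at about 10 µg/kg. Its peak should grow while the polysulfides stay unchanged.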